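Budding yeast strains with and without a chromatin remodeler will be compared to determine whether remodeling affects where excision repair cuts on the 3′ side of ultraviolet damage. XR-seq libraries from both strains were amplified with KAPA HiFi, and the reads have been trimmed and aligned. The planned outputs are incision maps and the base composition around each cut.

Raw ends may mislead, because KAPA HiFi can amplify unligated fragments by priming on insert bases matching the 3′ adapter's start. Trimming removes these, shifting apparent incisions toward the lesion and leaving a spurious downstream motif.

For each read length, we will measure how often the next three genomic bases, on the read's strand, match the adapter's first three. Chance is the product of their background frequencies. If matches exceed chance, especially among short reads, we will drop matching reads at every length, and matching background sites, before mapping incisions.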